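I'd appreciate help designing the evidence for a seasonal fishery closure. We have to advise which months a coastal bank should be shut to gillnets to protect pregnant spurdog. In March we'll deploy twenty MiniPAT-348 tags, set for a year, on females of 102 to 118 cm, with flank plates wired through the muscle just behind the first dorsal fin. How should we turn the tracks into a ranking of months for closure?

Your ranking needs sharks carrying tags in every month, so change the attachment first. Wires through that muscle alone can work out, and most tags would probably be gone at around six to seven months. For a March start, that means roughly September or October. You could then recommend a summer closure simply because you had almost no view of the winter.

Mount the plates farther forward, one on each side below the fin, where they can hold for a year on females of this size. After finding the landmarks in a comparable carcass, pass the front needle through the cartilage right at the start of the first dorsal spine, keeping away from the vertebral column. Put the second through the muscle behind it, in line with the plate holes, then draw the wire through and secure the plates.

For each shark and month, divide the estimated days on the bank by the days tracked, leaving out anything recorded after detachment. Average those fractions across sharks, and report how many contribute to each month. Put forward the months with the highest use as your closure candidates.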